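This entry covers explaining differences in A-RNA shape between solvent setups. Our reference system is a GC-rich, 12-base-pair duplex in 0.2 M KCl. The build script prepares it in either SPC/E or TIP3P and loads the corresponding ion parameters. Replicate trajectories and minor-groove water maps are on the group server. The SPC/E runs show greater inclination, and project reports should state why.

1. Run each water with the other's ion parameters, matching box size and ion numbers. Water maps cannot separate two things that changed together.
2. Count K⁺ within about 3.5 Å of RNA in all four setups. At equal concentration, SPC/E's K⁺ tends to bind the major groove and phosphates more.
3. Compare inclination, omitting two fraying pairs per end. If binding and inclination follow the ion set beyond replicate noise, credit the ions.
4. Until then, call ion parameters only the likely main cause, because evidence is limited and water also contributes.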